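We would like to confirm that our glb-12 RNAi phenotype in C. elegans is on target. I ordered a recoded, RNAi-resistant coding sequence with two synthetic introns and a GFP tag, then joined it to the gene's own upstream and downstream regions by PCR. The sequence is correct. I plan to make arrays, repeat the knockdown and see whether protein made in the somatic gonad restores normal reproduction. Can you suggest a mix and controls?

Add the native glb-12 introns to your mix. Your redesign removed them, and these flanks need them to drive somatic gonad expression. Synthetic introns do not fill that role, so a perfectly functional protein could appear unable to rescue simply because it is absent from the tissue.

You can keep your cassette. Amplify and purify three short genomic products, one for intron 1, one spanning introns 2 and 3, and one for intron 4. Inject each at 2–6 ng/µL with the linear rescue construct at 25 ng/µL and myo-2p::mCherry at 2.5 ng/µL. Subtract the fragments from any carrier you add. They presumably act by joining the same array, although the mechanism is unproven and the effect has not been quantified.

Before starting RNAi, check somatic gonad GFP in at least ten animals from several lines. Compare them with a full genomic reporter and with lines made without fragments. Interpret a failure to rescue only once you have seen expression there, and include the fragments with any mutant versions of this cassette.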